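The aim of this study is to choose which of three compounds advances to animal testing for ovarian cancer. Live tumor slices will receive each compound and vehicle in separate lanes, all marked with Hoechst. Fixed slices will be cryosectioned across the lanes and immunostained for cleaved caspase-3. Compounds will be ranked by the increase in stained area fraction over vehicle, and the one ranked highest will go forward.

Lane positions will come exclusively from images of dry sections. Wetting can spread Hoechst to all nuclei despite fixation, which could lead us to credit apoptosis to the wrong compound. Slides will be warmed in a sealed desiccator, air-dried in the dark and imaged whole before receiving buffer or mountant. After immunostaining, images will be aligned by tissue landmarks alone, and ranking will use equally sized strips at the transferred lane centers. Prematurely wetted sections will be mapped from dry neighbors. Since support for the spreading is only qualitative, we will check a spare section before and after hydration.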